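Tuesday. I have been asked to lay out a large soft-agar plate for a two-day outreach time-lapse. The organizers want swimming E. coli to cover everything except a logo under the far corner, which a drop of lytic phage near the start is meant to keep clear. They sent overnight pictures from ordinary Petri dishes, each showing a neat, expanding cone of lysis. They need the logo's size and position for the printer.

If I size the logo by extending that cone, it could end up covered in bacteria. Attractant survives where cells die, so the flanks can turn inward and reunite, leaving just a thin infected trail. Their dishes end too early to show that.

I need a full-size rehearsal before anything is printed. I'll use speed-stabilized cells near one corner of a 24-cm plate, phage 2 cm ahead, and mineral oil on top. I'll film for 48 hours, trace the front by subtracting consecutive frames, and fit the logo inside whatever actually stays clear.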